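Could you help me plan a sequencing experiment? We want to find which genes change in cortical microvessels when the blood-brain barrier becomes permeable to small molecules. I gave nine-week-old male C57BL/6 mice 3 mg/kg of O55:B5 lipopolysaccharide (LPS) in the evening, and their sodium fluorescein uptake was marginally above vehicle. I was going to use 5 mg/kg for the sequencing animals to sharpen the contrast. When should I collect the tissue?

Settle the dosing first, because your gene list depends on sampling a barrier that really leaks. Your present dose may show you inflammation with little permeability change. Moving to 5 mg/kg may kill some mice and leave you sequencing very sick survivors. No single dose is assured of avoiding both problems.

Instead, give 2 mg/kg intraperitoneally at ZT13, meaning an hour after the lights go out on a 12-hour cycle. Give the same amount at ZT13 the next day, and collect tissue 24 hours later. Leak is usually consistent by then, and mortality is very low. Keep to one LPS lot, match the vehicle injections, and monitor weight and humane endpoints.

Reports from different labs conflict, so test this in a handful of mice before paying for libraries. At collection time, inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously, wait 45 minutes, then take serum and perfuse under anesthesia. Proceed if the animals survive and their brain-to-serum ratios stand clear of controls. Even then, treat your hits as genes associated with leak, since some will reflect inflammation alone.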